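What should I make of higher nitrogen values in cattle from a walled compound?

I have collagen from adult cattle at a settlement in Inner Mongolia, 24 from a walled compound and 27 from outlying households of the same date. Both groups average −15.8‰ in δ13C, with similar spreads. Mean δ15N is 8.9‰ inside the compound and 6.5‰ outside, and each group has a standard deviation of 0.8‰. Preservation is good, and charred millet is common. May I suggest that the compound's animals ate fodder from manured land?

Best answer: Yes, you can put that forward on the strength of an ordinary comparison of means.

In this region, extra care is needed when the group with higher δ15N also ate more C4 plants. Wild C4 herbs can be naturally enriched over C3 herbs, so one would first deduct that offset times the gap in C4 intake. Support for the offset is uneven, and anyone relying on it should measure local plants. Your groups, however, both sit at −15.8‰. Their estimated C4 intake is equal, which makes the deduction zero whatever the offset.

Go ahead with the full 2.4‰ difference. Its standard error is √(0.8²/24 + 0.8²/27), about 0.22‰, giving a 95% interval of roughly 1.9–2.9‰. The compound cattle are clearly enriched.

Manured fodder is a reasonable candidate. As in any such paper, discuss drier grazing, pasture enriched by dung, and physiological stress as alternatives. Then measure δ15N in the charred millet, ideally from both areas, to see whether the crops were enriched enough to support your proposal.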